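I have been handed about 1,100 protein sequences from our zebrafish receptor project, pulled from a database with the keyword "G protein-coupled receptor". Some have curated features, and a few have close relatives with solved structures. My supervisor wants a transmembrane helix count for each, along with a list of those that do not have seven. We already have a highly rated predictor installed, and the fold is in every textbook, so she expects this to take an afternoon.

What I need first is the tool's accuracy on these receptors. Its rating comes from a benchmark with redundancy removed, whereas my file repeats similar sequences, so one blind spot could recur hundreds of times. A good general performer can miscount half a family, and neither profiles nor a familiar fold prevents that. Labs have had mixed results, with rankings reversing between GPCR sets for unknown reasons, so I must check with our own versions and pipeline.

1. I will estimate from curated annotations how many entries should have seven helices, since keywords admit nonmembers.
2. I will remove transit and signal peptides. Where I cut a signal peptide, I will constrain the new N-terminus to be non-cytosolic.
3. I will run several predictors with different algorithms and score each on well-characterized members of every large subfamily. This deserves the most care.
4. I will transfer experimental topology from homologs with over 40% identity, over 80% of the query's length, and all helices covered by the alignment.
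5. I will weight predictors by per-protein accuracy, from 0 to 1, and experimental evidence by about 20. At each residue, a label's support is the summed weight of sources giving it, divided by the total weight. These supports will constrain a topology hidden Markov model.
6. I will calculate reliability as the mean posterior probability of the labels along the best path, starting with a cutoff near 0.85 and recalibrating it on our data.
7. I will inspect counts other than seven, split votes and low reliabilities before calling any receptor unusual.

If she only needs a descriptive figure this afternoon, curated counts will serve for the entries that have them, with a note that many are themselves predictions.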